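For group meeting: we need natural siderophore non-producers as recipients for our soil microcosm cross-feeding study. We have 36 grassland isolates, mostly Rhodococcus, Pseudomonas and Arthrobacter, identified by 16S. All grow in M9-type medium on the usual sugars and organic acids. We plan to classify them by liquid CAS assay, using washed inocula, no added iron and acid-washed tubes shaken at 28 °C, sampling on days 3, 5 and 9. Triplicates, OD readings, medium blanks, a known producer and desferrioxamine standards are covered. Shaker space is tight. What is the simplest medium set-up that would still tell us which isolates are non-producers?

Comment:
We are selecting on a negative result, so we need to ask what could make a capable producer look silent. Iron carried in with the cells or salts could repress synthesis, but washed inocula, acid-washed tubes and growth to day 9 should exhaust most of it, and our known producer will expose serious contamination. Slow growth, particularly in Rhodococcus, is handled by the late sample and OD readings.

Next, whatever is in the medium ends up in the assay. Full-strength M9 contains roughly 70 mM phosphate, which can pull iron from CAS, and citrate would do likewise. Blanks would reveal that background without restoring the lost range. A low-phosphate version buffered with PIPES, with no citrate, avoids the problem and takes no extra shaker space.

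The harder question is whether one carbon source will do. Everything grows on sugars and organic acids, but growth doesn't establish that an isolate will secrete siderophore on them. Glucose and succinate enter metabolism by different routes, place different demands on iron enzymes and push pH in opposite directions. Many pseudomonads produce well on succinate, while turning glucose into gluconic acids that can make trace iron more available. We have no grounds to assume Rhodococcus and Arthrobacter share that preference. Triplicates and repeated sampling would simply reproduce a substrate-dependent negative, and that isolate might then make its own siderophore in soil. Mixing the substrates wouldn't settle it, because catabolite repression can let one dominate.

So we'll use one low-phosphate base with two carbon sources, run in succession. All 36 isolates go through succinate first, which takes 108 tubes plus controls, sampled repeatedly. Clear positives drop out, and only the remainder go through glucose. We'll accept as working non-producers those that grow well and stay negative on both, leaving poor growers unclassified. We can't say how many will switch, but we can be reasonably sure that nine more days cost less than building microcosms around the wrong recipients.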